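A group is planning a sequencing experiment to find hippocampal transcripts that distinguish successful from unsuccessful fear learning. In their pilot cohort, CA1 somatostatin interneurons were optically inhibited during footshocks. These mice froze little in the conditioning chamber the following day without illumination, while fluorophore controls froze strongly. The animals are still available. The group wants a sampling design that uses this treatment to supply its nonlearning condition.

Most people would first label the low freezers as nonlearners. To see why that could misdirect the whole sequencing comparison, consider how freezing arises.

Learned freezing requires both a stored association and cues that retrieve it. Inhibiting somatostatin cells disinhibits some principal cells, probably favoring their recruitment into the memory. Natural cues may later miss those cells. Failed storage and failed retrieval thus both predict low laser-off freezing, but repeating the inhibition can separate them.

It follows that testing needs the original fibers, wavelength, and power. It also needs two contexts. A distinctly novel one limits masking by natural recall, while the training chamber supplies cues that some manipulations additionally require, although inhibition can disrupt natural recall there.

Test tethered mice without shocks, ideally about 24 hours after training, counterbalancing context order. In new cohorts, put the laser-off test afterward or counterbalance its position. Record two minutes off for a baseline, three on for retrieval, and two off for reversal. For each mouse and context, calculate:

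D = percent freezing during light − percent freezing during the first off period.

Light itself might be a cue, so compare D with identically shocked and illuminated fluorophore controls. In 30-second bins, look for onset within about a minute. Inhibition might also cause freezing directly, so test three minutes off and three on before conditioning, and add opsin mice shocked without light. Neither check should show a rise.

A reversible, pairing-dependent rise in either context invalidates the nonlearning label. It does not prove contextual content, since inhibition could itself be the cue. A rise confined to the training chamber suggests that both state and context are needed. Uniformly poor recall, with verified inhibition and controls that learned, supports only a provisional label of impaired formation or consolidation.

Outcomes differ among laboratories and cell types, so check the pilot animals before committing tissue.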